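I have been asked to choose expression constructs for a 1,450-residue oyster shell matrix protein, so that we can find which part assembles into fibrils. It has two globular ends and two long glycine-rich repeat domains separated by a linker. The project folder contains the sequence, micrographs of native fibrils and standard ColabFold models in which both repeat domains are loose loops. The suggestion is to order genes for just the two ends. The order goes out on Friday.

If I drop the repeats and they turn out to build the fibril, none of our constructs will answer the question. The only argument for dropping them is those loops, so I need to know what AlphaFold2 was given. The default MMseqs2 search can cover globular domains while finding almost nothing for repeats, probably because it suppresses matches with biased composition. Coil is then the likely output, and every model using that alignment can agree for the same bad reason.

My first job is to count non-gap sequences at each residue. Even if the count collapses over the repeats, I cannot conclude that relatives are absent. Jackhmmer can find hundreds of times more sequences for regions like these.

I will cut at the linker to get two fragments under about 1,000 residues, with domains intact and nothing masked. I will search each with Jackhmmer against UniRef90, small BFD and MGnify, then merge the hits. Minimums of 50% query coverage and 20% identity are workable starting values, though not known optima. If they remove homologues of the short ends, I will lower the coverage requirement. Then I will recount, because the gain has to fall on the repeats to matter.

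Next I will predict five models per fragment with eight ensemble passes, which resample the alignment and are separate from recycles, and relax them with Amber. I will look for the same topology across models, fresh runs and both repeat domains, recording each domain's depth and pLDDT under both searches.

A recurring fold earns an intact construct even at pLDDT near 50, although I will label it alignment-dependent and leave generous boundaries. Support for this procedure is thin, and AlphaFold2 sometimes invents solenoids, so I will check its width against our micrographs and request fibril diffraction. If coil persists with deep coverage, disorder becomes more plausible. I will finalise the order after this comparison.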